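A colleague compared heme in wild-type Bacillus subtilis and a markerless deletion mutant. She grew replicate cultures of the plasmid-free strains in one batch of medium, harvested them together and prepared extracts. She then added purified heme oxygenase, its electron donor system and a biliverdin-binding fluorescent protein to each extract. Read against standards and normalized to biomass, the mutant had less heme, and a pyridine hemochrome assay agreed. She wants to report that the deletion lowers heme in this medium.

Her conclusion is sound. A heme-consuming sensor can mislead when cells carry it during growth, because even uninduced expression may disturb two genotypes unequally, enough to reverse their ranking. Such experiments need additional cultures that lack the construct.

Here, the oxygenase first met the samples after extraction. It could not have changed heme balance in the living cells, so her cultures already provide the sensor-free comparison. She should divide mutant heme by wild-type heme, give a confidence interval from her biological replicates and report the decrease as planned.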